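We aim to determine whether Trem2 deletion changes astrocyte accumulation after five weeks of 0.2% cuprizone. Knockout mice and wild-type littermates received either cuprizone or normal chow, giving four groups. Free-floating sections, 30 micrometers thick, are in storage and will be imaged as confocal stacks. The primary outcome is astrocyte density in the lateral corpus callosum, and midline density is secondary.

**Marker selection.** GFAP will be the provisional marker for the primary outcome. S100B is simpler to segment and labels almost all GFAP-positive cells at the demyelinating midline, but can overlook about one in three laterally. Removing oligodendroglia with SOX10 does not restore those cells.

**Coverage check.** That estimate rests on little evidence and may not apply to knockouts, so it will not serve as a correction factor. Spare sections from all four groups will be stained for GFAP, S100B, SOX10 and DAPI. At fixed mediolateral positions, SOX10-negative cells will be classed as GFAP only (G), S100B only (S) or both (B). Coverage will be (G+B)/(G+S+B) for GFAP and (S+B)/(G+S+B) for S100B, both being upper bounds. Each subregion will be assigned the marker with high, similar values across groups, since unequal coverage could imitate a genotype effect.

**Scoring and reporting.** Nuclei will be segmented in three dimensions and scored GFAP-positive when surrounding signal continues into a soma or emerging processes. Blinded manual counts will verify each group. We will report marker-positive densities and confirm differences with locally validated ALDH1L1.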